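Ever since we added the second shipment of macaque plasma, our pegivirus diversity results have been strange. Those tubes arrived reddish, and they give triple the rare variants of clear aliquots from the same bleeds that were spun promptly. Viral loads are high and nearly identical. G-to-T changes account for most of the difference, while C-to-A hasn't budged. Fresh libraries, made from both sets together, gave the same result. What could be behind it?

Hemolysis is the likely culprit, with heme and iron oxidizing guanines in the viral RNA. Reverse transcriptase can insert A opposite oxidized G, giving false G-to-T calls. Oxidation of library DNA would raise C-to-A as well, and the clear aliquots from the same bleeds argue strongly against real diversity. Fresh libraries simply copy the same lesions.

The damage could have occurred in the tubes or during extraction, when the RNA loses the virion's protection. To distinguish these, add a clonal transcript to red and clear plasma just after the lysis buffer, then extract and sequence. Excess G-to-T in the red sample's spike implicates processing, so try less plasma per volume of reagent, a different extraction chemistry and about 1 mM deferoxamine. A clean spike alongside damaged virus points to earlier damage, which re-extraction won't repair.

Use the clear aliquots wherever possible. Otherwise, exclude G-to-T changes from every sample, confirm that the matched pairs then agree, and check that shipment isn't confounded with your study groups. UMIs won't help, since the error arises in the first cDNA copy.

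For future shipments, ask for plasma spun within an hour or two and frozen at -80°C, and record absorbance at 414 nm to catch hemolysis you can't see.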